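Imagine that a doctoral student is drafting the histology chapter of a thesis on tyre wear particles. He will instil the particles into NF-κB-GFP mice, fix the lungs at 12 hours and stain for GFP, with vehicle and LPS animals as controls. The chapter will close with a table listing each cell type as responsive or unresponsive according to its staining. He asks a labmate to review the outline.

The stain cannot support the "unresponsive" column. Carbon nanoparticles can leave reporter lungs blank while LPS controls stain well, even though the particles induce epithelial chemokines in wild-type mice. Tyre particles might do likewise. He should count lavage neutrophils and measure Cxcl1 and Cxcl5 in a spare lobe from every mouse he stains. If these rise without staining, or he cannot measure them, he should isolate type II cells and macrophages and fill in the table from qPCR of Cxcl1, Cxcl5, Tnf and Il1b, comparing each population with its vehicle and positive controls.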